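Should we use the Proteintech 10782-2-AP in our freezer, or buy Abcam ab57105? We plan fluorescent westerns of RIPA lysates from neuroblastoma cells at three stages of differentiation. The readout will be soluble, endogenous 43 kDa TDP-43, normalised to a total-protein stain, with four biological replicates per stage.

Housekeeping proteins can shift during differentiation, but your total-protein stain takes care of that.

Choosing a detector for a protein with several forms can matter, since a poorly recognised form looks absent. That requires the measurement to include such a form. With TDP-43, the polyclonal can inexplicably miss the basal 35 kDa fragment and hide a large drop after GSK3 inhibition. Reports are mixed, so anyone following that fragment should try ab57105 first and confirm it in their own cells.

You are measuring only the full-length band, and either antibody suits that job. Use the one in your freezer with a near-infrared anti-rabbit secondary. Keep the 43 kDa band unsaturated, subtract local background, and divide by each lane's total protein as planned.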